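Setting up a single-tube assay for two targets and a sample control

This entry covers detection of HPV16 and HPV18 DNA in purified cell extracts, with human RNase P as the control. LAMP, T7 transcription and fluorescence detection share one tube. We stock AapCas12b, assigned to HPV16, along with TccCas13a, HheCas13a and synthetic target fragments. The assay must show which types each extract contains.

1. Challenge the intended mixture with abundant HPV16 fragment alone. Activated AapCas12b can cut mixed-base RNA and mimic HPV18, which blanks cannot reveal. Also compare every enzyme–reporter pair with and without target. Laboratories disagree about this interference, so check locally.

2. If the RNA channels stay dark, TccCas13a may report HPV18. Otherwise, assign HPV18 to HheCas13a with poly(U), which AapCas12b spares. Screen primers and guides first, because usable one-pot signal is not assured.

3. Where interference occurs, confine TccCas13a to RNase P. HPV16 also lights that channel, so accept HPV16 as validating the sample. Reject tubes without any signal.

4. Incubate for one hour at 56 °C with 80 nM of each complex, 4 µM poly(T), 1 µM poly(U) and 2 µM mixed-base reporter. Reduce poly(U) if TccCas13a cuts it noticeably.

5. Test blanks, single targets and all combinations, subtracting background and scaling to each channel's corrected maximum. Abundant HPV16 alone must leave HPV18 at baseline.

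6. Revalidate for new buffers, temperatures, enzymes, crude samples or trace HPV18 amid abundant HPV16, because supporting evidence is limited.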